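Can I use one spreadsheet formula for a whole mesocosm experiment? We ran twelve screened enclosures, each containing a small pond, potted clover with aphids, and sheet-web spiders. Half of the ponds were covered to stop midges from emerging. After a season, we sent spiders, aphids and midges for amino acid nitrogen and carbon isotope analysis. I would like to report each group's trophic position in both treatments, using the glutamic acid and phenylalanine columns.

You need two formulas, because spiders seem to raise the glutamic acid minus phenylalanine δ15N difference by just 1.9‰ or so over their food, against the ordinary 7.6‰. Calling that difference D, enter these for trophic position:

Insect TP = 1 + (D − β)/7.64

Spider TP = 2 + (D − β − 1.89)/7.64

The second removes the spider's small contribution and credits it with one whole level. If you drag the insect formula down the entire sheet, a spider living on strict herbivores gets 2.25 when it belongs at 3. Keep 7.64 as the divisor in both, since the lower links behave normally.

To fill the β column, use 3.4f − 8.4(1 − f), where f is the share of protein originating in algae rather than C3 plants. Get f for each sample from essential amino acid δ13C. Midges raised on fallen clover leaves count as terrestrial, so check their carbon too. Being off by 0.1 in f costs about 0.15 of a level. Avoid setting β by declaring the midges to be level 2, as detritus feeders can really be near 3.

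For error bars, recalculate repeatedly with random draws of f, the measurements and the constants. The means and standard deviations are 1.89 ± 1.39, 7.64 ± 0.6, 3.4 ± 0.9 and −8.4 ± 1.6‰.

The spider value has limited support and is an extrapolation for sheet weavers, so finish with two checks. Subtract aphid D from spider D in the covered enclosures, and do likewise with midges for any spiders feeding mainly on them. Each result is a rough ceiling on spider enrichment, which should fall well short of 7.6‰. Then see whether spiders land about one level above their diet-weighted prey.

Your treatment difference does not depend on the spider constant, although cannibalism would add steps that this formula undercounts.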